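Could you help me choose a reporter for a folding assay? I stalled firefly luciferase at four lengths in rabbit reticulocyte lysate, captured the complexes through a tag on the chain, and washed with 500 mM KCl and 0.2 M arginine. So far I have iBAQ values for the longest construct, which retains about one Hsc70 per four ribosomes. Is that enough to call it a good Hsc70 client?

Not yet, because your wash may have supplied the binding site. It can remove the 40S while leaving the chain on the 60S, where newly exposed protein segments may resemble chaperone substrates.

1. Start with your existing table. Divide each iBAQ value by the mean for large-subunit proteins. Luciferase should be near one. Depleted small-subunit proteins, together with recovered eIF6, indicate an exposed interface.
2. Measure the other three lengths identically. Client binding should generally change as the chain grows and folds. A flat profile resembling that of eIF6 suggests a shared site.
3. Exchange into HEPES with 100 mM KCl, magnesium and no arginine. Crosslink with 1 mM DSBU for one hour at 25 °C, and search the spectra against luciferase, every ribosomal protein and all co-purifying factors.
4. Identify Hsc70's partners, confirming that luciferase gives links elsewhere, such as to uL29.

Choose this reporter if occupancy varies with length and Hsc70 links to it directly. Constant occupancy with only ribosomal contacts is probably background and leaves its client status open. The mechanism is inferred from limited work on human ribosomes, so let these checks decide whether it applies to rabbit.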